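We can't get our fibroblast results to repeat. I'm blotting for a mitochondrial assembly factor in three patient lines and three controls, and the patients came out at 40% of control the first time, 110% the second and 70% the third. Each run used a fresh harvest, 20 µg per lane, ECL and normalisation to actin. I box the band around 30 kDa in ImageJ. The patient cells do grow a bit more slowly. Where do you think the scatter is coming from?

I'd suspect the measurement first, especially saturated actin, followed by differences in the state of the cells at harvest. At present you can't separate them, because every run has both a new harvest and a new blot.

1. Actin at 20 µg is often beyond its linear range, and ECL adds its own saturation. Run 2.5, 5, 10, 20 and 30 µg of pooled lysate and choose a load where signal tracks the amount. Use unsaturated digital exposures and normalise to total protein.

2. Slower growing patient cells will be less confluent if you harvest everything on the same day, and mitochondrial content varies with density, feeding and senescence. Seed so that all lines reach 70 to 80% confluence, feed 24 hours before harvest, match passage numbers and test for mycoplasma. Probe for citrate synthase or VDAC too, to distinguish less of your factor from fewer mitochondria.

3. Extraction may vary, particularly if this is a membrane protein. Keep the buffer to cell ratio constant, use protease inhibitors and check the pellet once. If it is very hydrophobic, heat at 37 to 50 °C rather than boiling.

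4. The box may include a neighbouring or unrelated band. Use lane profiles with consistent background subtraction, and confirm the band with siRNA if nobody has. Remember that the mature protein may run below its predicted size after presequence cleavage.

The quickest test is to run leftover lysates from all three harvests side by side, in duplicate, at a linear load, with a common pooled sample on each gel. If the harvests now agree, the blotting was responsible. If 40, 110 and 70 come back, look at culture and extraction.

Plot each line separately as well, since one erratic control can swing a mean of three. If scatter persists, try fluorescent detection or targeted mass spectrometry. The true difference may also be small, as a missense variant can impair function without lowering abundance.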